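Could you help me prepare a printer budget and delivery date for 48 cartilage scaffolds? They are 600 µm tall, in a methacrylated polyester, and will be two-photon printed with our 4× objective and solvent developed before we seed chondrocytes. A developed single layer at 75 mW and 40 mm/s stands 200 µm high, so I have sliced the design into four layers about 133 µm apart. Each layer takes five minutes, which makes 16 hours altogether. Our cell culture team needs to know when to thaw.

Please hold off on thawing, because the budget depends on a layer count that is probably much too low. A lone layer can suggest a spacing roughly five times wider than a stack tolerates. Your scaffolds could look complete after writing and leave the solvent shrunken, warped or detached, probably because the layers touch only through lightly cured edges. Here is the plan.

1. Write and develop single layers over a range of powers and speeds, including speeds well above 40 mm/s. Keep only the combinations that survive, since visibility before washing proves little.
2. Give most of your effort to test blocks measuring 100 × 100 × 600 µm. Vary spacing from 10 to 130 µm in 10 µm increments against power, at several speeds. Use the scaffolds' line spacing and substrate treatment.
3. Develop them by the production procedure and take side views, for example by two-photon fluorescence. Score survival and shape, then graph the ratio of actual to intended height against spacing.
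4. Adopt the widest spacing that repeatedly gives whole blocks near 600 µm. Bring the layers closer if blocks are short or lost. More power tends to add height without repairing them, and slowing down is unlikely to help. If sound blocks overshoot, suspect overcuring.
5. At that spacing, increase the speed as far as blocks still develop properly.
6. Print and time one complete scaffold, imaging it before and after development. Multiply that time by 48 and add handling and spares.

For provisional costing only, a spacing near 27 µm would mean roughly 20 layers, or 80 hours at your present speed. Tripling the speed, if the blocks allow it, could bring that towards 27 hours plus overheads. The fivefold allowance has a narrow basis and may differ for your polyester, so commit to a date only after step 6.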